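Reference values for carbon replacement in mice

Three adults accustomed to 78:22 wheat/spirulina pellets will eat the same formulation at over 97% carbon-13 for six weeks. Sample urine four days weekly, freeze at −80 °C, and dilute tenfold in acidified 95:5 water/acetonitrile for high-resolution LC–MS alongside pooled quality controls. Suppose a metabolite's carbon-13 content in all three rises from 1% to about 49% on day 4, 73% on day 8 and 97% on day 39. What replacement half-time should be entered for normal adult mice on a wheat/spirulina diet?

Your values describe a rise from 1% to a plateau near 97%, a span of 96 percentage points. The remaining gap is 48 points on day 4 and 24 on day 8, so it halves every four days. The same curve leaves only about 0.1 point on day 39, matching your last reading.

If this proved wrong as a reference despite good pooled controls and agreement among the mice, the cause would have to be something all three shared before sampling. The label itself is a candidate, since extensive carbon-13 substitution might alter metabolism or make the animals ill. However, carbon-13 is only about 8% heavier than carbon-12, and its kinetic isotope effects are typically a few percent at most, on steps that make or break bonds to carbon. Effects on regulated whole-body fluxes should be smaller still. Deuterium is toxic at high enrichment because it doubles hydrogen's mass and can slow reactions severalfold. Shifting your half-time by even one day would take a rate change of roughly 20 to 30%, far beyond what carbon-13 should cause. The mice are also accustomed to this formulation, so the switch should bring little dietary adaptation.

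The analytical controls would also miss a slowly replaced tissue pool feeding the metabolite, which could make a single half-time misleading. A substantial slow source would make the second halving take longer than the first or leave day 39 well short of the dietary enrichment. Neither happens, so any such contribution is too small to change the entry.

Enter a replacement half-time of about 4 days, corresponding to a rate constant of about 0.17 per day, for the carbon of this urinary metabolite in normal adult mice on the wheat/spirulina diet. No isotope correction is needed.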